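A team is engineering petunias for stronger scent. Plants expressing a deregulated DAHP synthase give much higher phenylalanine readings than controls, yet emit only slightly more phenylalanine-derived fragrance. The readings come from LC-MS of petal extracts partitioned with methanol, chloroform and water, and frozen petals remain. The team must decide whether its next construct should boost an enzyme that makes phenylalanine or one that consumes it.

**1. Do the readings place the bottleneck after phenylalanine?**

They cannot yet. Accumulated arogenate becomes phenylalanine in unbuffered extracts, so an earlier bottleneck could look identical.

**2. How should the team remeasure?**

They should partition with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and resuspend in 80% methanol with 1 mM NaOH. HILIC must separate the compounds, because arogenate also produces phenylalanine ions inside the spectrometer.

**3. What would guide the choice?**

Abundant arogenate with much less phenylalanine than before points towards arogenate dehydratase. Persistently high phenylalanine supports targeting a later step.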